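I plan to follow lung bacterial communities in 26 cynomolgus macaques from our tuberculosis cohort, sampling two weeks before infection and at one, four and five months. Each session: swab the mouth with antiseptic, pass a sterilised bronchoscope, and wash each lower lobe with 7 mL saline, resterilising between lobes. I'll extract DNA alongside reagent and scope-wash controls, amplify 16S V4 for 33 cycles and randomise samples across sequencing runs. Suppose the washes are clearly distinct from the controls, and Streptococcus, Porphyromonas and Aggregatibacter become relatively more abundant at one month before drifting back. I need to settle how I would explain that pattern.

These three genera all live in the mouth, so I first wonder whether the scope carried them down. A wash of a sterilised scope wouldn't reveal that. But mouth bacteria also reach the lungs naturally by microaspiration, so their presence is expected. Antisepsis and resterilising should limit carryover, and lavage from a wedged scope generally samples the lower airway reasonably well. To create this pattern, carryover would have to rise across many animals specifically at one month, or the lung's own bacterial load would have to fall. Neither is excluded, but an unchanged procedure makes it the less likely explanation.

I also consider reagent DNA, given 33 cycles on sparse material. Clear separation from controls and randomised sequencing make that an unlikely driver.

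I would describe a transient shift in the lower-airway community towards oral-type taxa, associated with early tuberculosis, plausibly because inflammation alters clearance or growth conditions for aspirated bacteria. I wouldn't claim absolute expansion without total 16S quantification, or proven causation without uninfected animals sampled alongside. Paired oral samples would help show whether the change arose locally or tracked the mouth.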